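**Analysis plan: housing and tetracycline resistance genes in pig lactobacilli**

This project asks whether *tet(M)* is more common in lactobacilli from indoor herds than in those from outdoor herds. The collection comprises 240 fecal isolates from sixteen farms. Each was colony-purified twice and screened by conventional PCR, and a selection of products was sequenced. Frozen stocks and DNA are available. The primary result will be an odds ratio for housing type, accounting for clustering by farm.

**Outcome definition and analysis**

A band will only make an isolate a candidate. Template far below one copy per genome can persist through colony purification and yield the correct sequence. Counting bands could therefore turn a difference in background DNA between farms into an apparent housing effect.

All candidates will undergo replicate qPCR for *tet(M)* and single-copy *tuf* at equal DNA input, alongside a verified carrier, a noncarrier and an extraction blank. We will review melting curves and derive E = 10^(−1/slope) from standard curves of Cq against log10 template. With ΔCq defined as carrier minus isolate, abundance will be R = E_tet^ΔCq_tet / E_tuf^ΔCq_tuf.

We will plot log R before examining housing labels. Isolates clustering near or above R = 1 will count as carriers. Those around 0.001 or below will be reported as trace signals and modeled as noncarriers. Intermediate isolates will be retested from several colonies.

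Because these boundaries are unvalidated, representative and ambiguous isolates will be genome-sequenced, with raw reads searched for unassembled plasmid copies. Only then will we fit the logistic model, with farm as a random effect.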